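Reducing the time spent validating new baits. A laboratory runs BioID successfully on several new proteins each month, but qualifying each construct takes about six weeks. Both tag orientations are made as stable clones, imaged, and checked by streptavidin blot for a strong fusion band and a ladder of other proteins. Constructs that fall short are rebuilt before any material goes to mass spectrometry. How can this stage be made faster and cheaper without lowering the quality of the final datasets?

Replace stable clones with inducible pools, and let a small mass spectrometry pilot decide which constructs proceed. Clone isolation probably takes most of the six weeks, and a strong ladder shows ligase activity without showing that the right neighbors are labeled. It also favors overexpression, so some useful baits are probably being rebuilt needlessly.

1. Build both orientations in parallel in standard vectors, skipping any end with a known targeting signal or lipid anchor that the tag would disrupt.
2. Transfect in multiwell plates and stain for the tag and biotin after 48 hours, judging localization in low expressers. Use one anti-tag blot to confirm size. Reject only mislocalized, badly cleaved or inactive fusions. Stop requiring a strong fusion band with streptavidin, since an occasional bait accepts biotin poorly yet labels its neighbors well. Judge activity by labeling of other proteins above background.
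3. Select Flp-In T-REx or inducible lentiviral pools, which usually takes one to three weeks, and titrate doxycycline toward endogenous expression.
4. Run one dish per construct on a short gradient beside a shared control. Advance those that enrich known partners or proteins of the expected compartment, even if the fusion band or ladder is faint.

This should take about three to four weeks with much less handling. Banking frozen control pools saves more, although final datasets still need controls processed alongside them.

Before switching, put a few past successes and rejected constructs through the new route and compare partner recovery. Keep sorting or cloning for pools with very uneven or unstable expression.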